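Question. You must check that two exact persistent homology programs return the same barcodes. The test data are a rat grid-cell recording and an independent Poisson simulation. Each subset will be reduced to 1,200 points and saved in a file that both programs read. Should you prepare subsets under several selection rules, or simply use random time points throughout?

Model answer. Treating unlike datasets in one way can penalize the one that needs different treatment, much as a standard calcium buffer understates a carboxylated polysaccharide's binding relative to its parent's. Random sampling does this to recorded grid cells, whose torus shows best in their most active vectors, while it helps plain Poisson cells. The recording may well look worse here.

To cause an error, though, that difference must enter the conclusion. This comparison is between programs reading the same file. Exact programs with matching settings must agree whether the points form a torus or a shapeless cloud.

Use random time points throughout. Give both programs the same distance measure, coefficients and cutoff, and check that the bars match within rounding error.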